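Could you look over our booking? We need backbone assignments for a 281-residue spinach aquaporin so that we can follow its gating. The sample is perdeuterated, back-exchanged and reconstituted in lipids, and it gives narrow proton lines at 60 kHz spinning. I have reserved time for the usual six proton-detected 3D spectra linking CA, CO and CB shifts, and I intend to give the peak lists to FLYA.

Extend the booking now to include one more pair of experiments. At this length, those six may assign only a quarter of the residues, probably because overlapping amides obscure which carbons belong together. If short trials show adequate sensitivity, add 4D (H)COCANH and (H)(CO)CACONH, which link residues through CA and CO jointly. Alternatively, add 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH, which connect neighboring nitrogens directly. Either pair might double coverage, with little gained from more spectra. That estimate has limited support, so check it by running FLYA with and without your pair.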